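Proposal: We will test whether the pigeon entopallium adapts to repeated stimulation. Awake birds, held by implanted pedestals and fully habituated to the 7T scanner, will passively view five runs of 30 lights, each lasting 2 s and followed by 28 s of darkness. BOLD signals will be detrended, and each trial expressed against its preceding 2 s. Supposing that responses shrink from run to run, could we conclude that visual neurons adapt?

Review: Scanner drift is the obvious objection, but detrending and a fresh baseline for each trial largely answer it.

My concern is that the measurement needs an attentive subject for over an hour, while giving it no reason to attend. A comfortable animal facing inconsequential events tends to drift off, and trials collected in that state probably dilute the average. If lapses grow more frequent with time, they imitate a loss of sensitivity.

Habituated pigeons do close their eyes and doze. Your later runs could simply contain more sleeping birds, and you would credit the decline to neural adaptation. Nobody has established how much signal dozing costs, so you could not correct for it, and dropping sleepy trials might leave too few.

Give the birds a stake in the light, even though there is no task. With ethical approval, withhold water the night before, offer about 0.2 ml for 1 s during every light, and restore free access afterward. The benefit rests on practical observation, but the cost in motion is negligible: with a rigid pedestal and the lower jaw free, expect displacement below 0.05 mm.

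You will then be measuring light plus water, so a claim about purely visual adaptation also needs light-only and water-only probes with eye monitoring. That is no reason to ban the reward. Locate the entopallium with the first run, analyze it in the other four, and log drinking with a piezoelectric sensor under the jaw. If responses fade where drinking stops, check for sleep or satiety before calling it adaptation.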